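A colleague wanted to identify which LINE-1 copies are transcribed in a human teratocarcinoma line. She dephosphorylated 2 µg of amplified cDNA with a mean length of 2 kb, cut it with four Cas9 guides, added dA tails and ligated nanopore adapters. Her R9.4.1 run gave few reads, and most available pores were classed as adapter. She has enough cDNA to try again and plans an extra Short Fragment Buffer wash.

Further washing is unlikely to help, because the adapters are probably attached to background cDNA. Dephosphorylated molecules keep their 3′ hydroxyls, which can join the adapter's phosphorylated strand while the motor strand stays unligated. Such adapters enter pores without an insert, and short cDNA supplies enormous numbers of them.

The essential correction is to cap those hydroxyls first. She should give 2 µg of cDNA two hours at 37 °C in 50 µL transferase buffer containing 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂, followed by 20 minutes at 75 °C and bead purification. She can then dephosphorylate, inactivate the phosphatase and cut as before.

Her preparation also left Cas9 covering one side of each cut. Digesting it before tailing should give around four times the data. She can use thermolabile protease for 10 minutes at 56 °C, then inactivate for 15 minutes at 70 °C, as her enzyme allows.

The mechanism is inferred, so she should watch the early pore states. Lingering adapter suggests incomplete capping, while mostly empty pores suggest too little adapted target.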